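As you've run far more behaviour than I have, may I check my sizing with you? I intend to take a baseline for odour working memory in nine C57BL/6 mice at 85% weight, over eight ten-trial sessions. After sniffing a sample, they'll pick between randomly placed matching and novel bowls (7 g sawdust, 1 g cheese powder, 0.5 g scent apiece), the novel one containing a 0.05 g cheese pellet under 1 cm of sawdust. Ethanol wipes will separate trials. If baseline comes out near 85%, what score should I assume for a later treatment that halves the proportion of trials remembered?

I need to separate remembering from scoring correctly, because a mouse that forgets still picks the right bowl half the time. Accuracy is then 50% plus half the percentage of trials remembered, so an 85% baseline implies memory on 70% of trials.

My main question is whether that floor really is 50%, since mice can smell buried food. Here each bowl holds 1 g of cheese powder, against a 0.05 g pellet in one of them. The pellet adds only about 5% more cheese, and it is compact and buried, while the powder has far more surface area and some lies at the top. There is also 0.5 g of scent over it. If smelling the pellet lifted guessing to 60%, the treated score would be about 72.5%, but even that needs useful detection of a small increment against a strong background of similar odour. I think that unlikely, and a few probe trials with the pellet delivered after the choice would confirm it.

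I also wonder whether motivation runs out. Ten pellets come to at most 0.5 g, against a restricted daily ration of roughly 2 to 3 g. Even with some licking of powder, the mice should stay hungry enough to finish, so I would not adjust for satiety.

Halving memory from 70% to 35% therefore gives 35% correct from memory, plus half of the remaining 65% by guessing. I would assume a treated score of about 67.5%, a drop of 17.5 percentage points. Over 80 trials, that is about 54 correct per mouse, compared with 68 at baseline.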